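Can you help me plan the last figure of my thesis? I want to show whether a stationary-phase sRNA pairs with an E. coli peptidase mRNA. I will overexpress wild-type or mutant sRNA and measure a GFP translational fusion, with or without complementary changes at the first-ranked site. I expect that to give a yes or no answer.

A clean switch means yes, but failure does not mean no. For one overexpressed OxyS mutant, nusG reporter rescue requires compensating two sites that match the same sRNA bases. Your pair may or may not behave similarly.

If rescue fails and your mutant accumulates, search nearby, including upstream of the ribosome-binding site, for another match. Compensate the sites individually and jointly, then test both sRNAs against each reporter's own empty-vector baseline. Conclude direct pairing if any altered reporter responds only to mutant sRNA and the original only to wild-type.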